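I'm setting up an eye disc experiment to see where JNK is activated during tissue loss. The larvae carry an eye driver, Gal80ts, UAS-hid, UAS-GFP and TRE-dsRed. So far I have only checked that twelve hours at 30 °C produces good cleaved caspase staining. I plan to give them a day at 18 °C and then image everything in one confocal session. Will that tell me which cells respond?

A single collection after a day could miss most of the response. A transcriptional reporter takes hours to appear, and cells deep into apoptosis lose it, so you need to find the interval when dying cells are still labeled.

Split your larvae after the pulse and fix groups after 0, 6, 12 and 24 h at 18 °C. Include hid-free controls given the same shifts, and stain every group for cleaved caspase. Expect dsRed to be faint initially, strongest at around 6 h, and close to gone after a day. That expectation is qualitative, so use your own series to choose the collection time.

Pick the time that best shows dsRed in caspase-positive cells. If death is widespread and only living cells are red, cut the pulse toward 6 h and repeat, even at the cost of a weaker ablation. Until then, don't conclude that dying cells lack JNK activity.

Also record whether red survivors contain GFP, since those that do may be reacting to their own Hid.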